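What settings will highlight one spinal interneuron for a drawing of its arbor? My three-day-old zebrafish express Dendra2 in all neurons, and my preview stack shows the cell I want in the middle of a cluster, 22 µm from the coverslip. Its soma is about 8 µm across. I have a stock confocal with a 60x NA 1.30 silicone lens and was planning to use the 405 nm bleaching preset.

Your drawing could merge several neurons, because 405 nm light also converts somata above and below the focus. Primed conversion narrows the zone to roughly 4 µm at your depth and aperture, without extra optics. Apply 473 nm at 2–4 µW and 635 nm at 1–2 mW simultaneously, measured at the sample. Sweep a 4–5 µm circle within the soma at about 2 µs per pixel for several seconds to a minute. That width comes from gels, so verify one red soma in side views, then wait 2–4 hours before tracing.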